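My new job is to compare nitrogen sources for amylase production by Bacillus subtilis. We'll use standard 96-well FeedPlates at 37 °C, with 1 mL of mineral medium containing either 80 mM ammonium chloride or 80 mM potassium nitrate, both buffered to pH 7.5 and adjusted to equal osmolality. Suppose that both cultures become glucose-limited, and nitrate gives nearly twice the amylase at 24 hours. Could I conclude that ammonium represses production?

That reading assumes that the ingredient I'm swapping touches only the cells, yet it also bathes the device that supplies their limiting nutrient. Whenever a treatment can reach the apparatus, one intended change may become two, and the organism gets credited with both.

Here the treatment is the nitrogen salt and the apparatus is glucose-loaded silicone. It happens that ammonium roughly halves measurable delivery from the standard matrix, with the full effect reached by about 20 mM, while potassium nitrate causes no reduction. I should expect something like 3 mg per well against 7 mg after a day, despite equal pH and osmolality. Ammonia may be reacting with glucose inside the matrix, and whether cells can use the products is unknown. Twice the amylase could thus simply reflect twice the glucose, and I couldn't claim repression.

To make the comparison readable, I need a separate cell-free calibration for each medium, in this plate type at 37 °C. I'll assay three wells per time point across the 24 hours, correct for evaporation by weighing, and fit each line with its own intercept. Then I can express amylase per milligram of measured glucose. If the advantage disappears, feeding could explain it all. If it survives, the cultures still grew at different feed rates, so before attributing it to nitrogen I'll repeat the comparison with equal pumped glucose feeds.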